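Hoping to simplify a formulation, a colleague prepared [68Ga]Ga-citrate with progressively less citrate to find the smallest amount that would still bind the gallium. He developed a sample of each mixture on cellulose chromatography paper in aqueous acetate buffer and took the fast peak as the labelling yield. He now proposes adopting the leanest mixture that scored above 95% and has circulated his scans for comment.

These scans could make an inadequate formulation pass. With acetate on paper, uncomplexed gallium can split between roughly Rf 0.2 and 0.95, where it is counted as product. If half migrated, a true 90% yield would read 95%, although the actual fraction is unknown.

He should repeat the series on iTLC-SG in acetate, which separates free gallium (0.1) from product (0.9), and report the percentage of corrected counts above 0.5. A companion iTLC-SG strip in acid-citrate-dextrose shows colloid at its origin. Because laboratories disagree, he should first verify that eluate alone leaves the product region empty.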